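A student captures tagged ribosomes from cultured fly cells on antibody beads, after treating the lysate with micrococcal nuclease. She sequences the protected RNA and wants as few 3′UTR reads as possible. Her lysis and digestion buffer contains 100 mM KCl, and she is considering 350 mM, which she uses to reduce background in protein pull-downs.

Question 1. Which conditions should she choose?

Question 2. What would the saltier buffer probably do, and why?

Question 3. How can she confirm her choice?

Answer 1. She should keep 100 mM KCl and increase digestion, checking that monosomes stay intact.

Answer 2. It would probably raise the 3′UTR share. These fragments withstand salt and can accompany ribosomes onto beads, but the nuclease removes them more readily than coding footprints. High salt may slow the enzyme, so she must treat it as a digestion setting.

Answer 3. Because findings differ between laboratories, she should titrate the nuclease on split lysate at both salts, then compare 3′UTR reads divided by all mRNA reads across the purified samples.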